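**Interpreting a failure to bind**

When a protein fished from a cell extract fails to bind the same bait after purification, it is easy to dismiss the catch as spurious. Yet the purified protein may form pairs, probably enclosing the binding surface between them. In such a case, splitting the pairs with a brief acid pulse can reveal binding.

Similarly, some antibody fragments appear under the electron microscope on loose subunits of the HIV envelope protein, but not on its closed, three-part assembly. Adjacent subunits probably cover their site. A version that opens more readily, while still holding together, can show them bound.

In both cases, the best-preserved specimen gives a misleading negative.

**Worked case**

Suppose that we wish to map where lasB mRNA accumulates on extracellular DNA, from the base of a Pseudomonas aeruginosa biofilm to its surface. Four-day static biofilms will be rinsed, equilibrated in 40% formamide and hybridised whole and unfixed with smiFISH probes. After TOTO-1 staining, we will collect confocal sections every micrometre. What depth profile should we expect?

Once again, the target belongs to an assembly that is being kept whole, and the contacts holding it there can exclude a probe. The transcript corresponds to the hidden binding surface, and the DNA to the adjoining subunit. Fibre signal will lie near background at every depth, falsely suggesting that the matrix holds no lasB.

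Extracellular DNA shields its RNA, so it must be partly digested before hybridisation. The protein pairs can be split completely, but a map needs its fibres, just as the microscopist needs an assembled envelope protein.

Treat parallel biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Expect clear signal around 0.05–0.1 mg/mL, with some fragmentation at 0.1. Keep the untreated sample as a structural reference, and map accessible RNA at the lowest dose that labels continuous fibres.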